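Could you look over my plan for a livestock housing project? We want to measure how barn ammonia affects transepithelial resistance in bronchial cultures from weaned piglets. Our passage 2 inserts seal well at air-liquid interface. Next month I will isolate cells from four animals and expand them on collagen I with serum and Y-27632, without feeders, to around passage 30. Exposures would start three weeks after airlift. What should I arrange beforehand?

A high resistance reading arises when attached cells seal the spaces between them, and at late passage that ability depends on the oxygen they were expanded in. After 30 passages in a standard incubator, even your unexposed layers would very probably lift before exposures began. Growth rate, p63 and E-cadherin would give no warning, and changing oxygen after airlift would not help.

Your priority is therefore to reserve a nitrogen-fed incubator before the tissue arrives. Run it at 2% O₂, 5% CO₂ and 37 °C, and use it for the entire expansion, with 10 µM Y-27632. Freeze vials along the way.

Plate 200,000 cells/cm² on inserts and airlift at confluence, two to four days later. Differentiate in your standard incubator, continuing the inhibitor to keep the sheet intact.

This advice rests on little replication, so rehearse with each piglet's late-passage cells for at least three weeks, with and without inhibitor. Look for sustained resistance, which can exceed 1,000 Ω·cm², plus cilia and mucins. Match oxygen history across exposure groups, since it can also shift baseline IL-8 secretion.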